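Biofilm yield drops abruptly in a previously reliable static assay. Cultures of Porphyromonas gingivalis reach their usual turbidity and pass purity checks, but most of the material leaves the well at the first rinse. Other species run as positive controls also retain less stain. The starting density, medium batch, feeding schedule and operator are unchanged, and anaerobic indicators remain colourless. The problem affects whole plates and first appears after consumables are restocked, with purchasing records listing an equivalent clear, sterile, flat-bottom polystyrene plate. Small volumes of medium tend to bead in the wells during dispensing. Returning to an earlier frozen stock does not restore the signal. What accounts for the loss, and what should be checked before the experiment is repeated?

The replacement plates are most likely untreated polystyrene, whereas the originals were tissue-culture treated. Beading indicates a more hydrophobic surface, and normal growth with poor retention across species fits weaker attachment.

- Compare the manufacturers' specifications and lot numbers, looking for untreated, suspension or low-binding labels.
- Place equal drops of medium in old and new wells. They should spread more on treated plastic.
- Run both plates with one inoculum, identical rinsing, blanks and a positive control, borrowing an original plate if necessary.

If the original restores retention, reorder it and specify no substitutions. If both are labelled as treated, test another lot and contact the supplier. Saliva coating is a possible stopgap, but needs revalidation.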